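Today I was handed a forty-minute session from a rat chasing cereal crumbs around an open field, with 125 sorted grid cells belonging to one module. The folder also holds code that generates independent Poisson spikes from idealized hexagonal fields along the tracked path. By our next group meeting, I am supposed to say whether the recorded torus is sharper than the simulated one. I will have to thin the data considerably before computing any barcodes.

My first instinct is to thin both at random, but that could choose my answer for me. Random times largely wash out a recorded torus and flatter a Poisson one. Taking the busiest times tips things the other way, probably because they are reliable oscillation peaks in the rat and merely lucky spikes in the code. Turning up the simulated rates will not repair that.

So my main figure needs both rules. After discarding stationary periods, I will extract the top 15,000 vectors by mean activity and another 15,000 by random draw from each dataset.

I also need a simulation with a rhythm. I will find the peaks in the spike spectra, probably near 4 and 8 Hz, sum cosines at those frequencies, rectify the sum, scale it to average one, and multiply every cell's rate by it. I expect this version to prefer the same rule as the rat.

All six subsets then get six principal components, density-based reduction to 1,200 points, and persistent homology through H2.

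My question concerns sharpness, so each barcode B supplies its own reference R. I keep its two longest H1 bars and longest H2 bar, shrink the others to their dimension's shortest length, and stretch the second H1 bar to equal the first. I score H1 and H2 separately with Γ = 1 − d(B/u(B), R/u(R)). Here d is bottleneck distance, and u is the widest gap in births or deaths between any two bars. I need both scores to be high compared with shuffles. I will also subtract the longest H2 bar's birth from the longest H1 bar's death, looking for a clearly positive overlap.

I cannot assume the size of the selection effect, since the evidence is thin, so I will measure it over about 20 simulations and draws. If the winner changes with the rule, that is what I will tell the group.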